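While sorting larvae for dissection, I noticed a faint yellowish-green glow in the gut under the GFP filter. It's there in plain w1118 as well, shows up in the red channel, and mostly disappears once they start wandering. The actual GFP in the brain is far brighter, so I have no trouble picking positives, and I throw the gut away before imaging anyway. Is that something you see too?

That's normal gut autofluorescence, and it's a very common sight in feeding larvae. It comes mostly from the food, since yeast and cornmeal contain compounds that fluoresce over a broad range of wavelengths. That's why it appears in w1118 and in the red channel, where GFP gives almost nothing, and why it fades when the larvae stop eating and clear their guts as they wander.

Since your positives are obvious and you discard the gut before imaging, there's nothing you need to change.

If you ever have to sort a much dimmer line, keep a w1118 larva of the same age alongside and flip to the red filter, because anything glowing in both channels is unlikely to be GFP. A quick rinse in water or PBS also helps by removing food stuck to the cuticle.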